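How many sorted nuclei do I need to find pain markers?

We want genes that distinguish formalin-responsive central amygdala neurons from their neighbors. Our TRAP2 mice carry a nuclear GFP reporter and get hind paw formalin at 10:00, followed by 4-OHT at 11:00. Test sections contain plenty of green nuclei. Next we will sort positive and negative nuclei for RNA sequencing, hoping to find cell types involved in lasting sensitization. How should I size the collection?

Your one-hour gap between paw injection and 4-OHT matters more than the number of nuclei. The central amygdala responds to handling and needles, and CreER made in that response can switch on GFP permanently. Your markers could therefore describe handling-responsive cell types. More sequencing won't fix that, and a saline sample can't tell you why any particular nucleus turned green.

Settle the labeling first:

1. Accustom the mice to handling for five days. Keep them individually from three days before tagging until one day afterward. Don't use general anesthesia for tagging, since it recruits central amygdala neurons.
2. **Plan on 4-OHT at 15:00.** A sham injection still adds labeled cells at a two-hour delay but adds few at five hours, whereas formalin activation persists.
3. Make fresh 4-OHT at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80, and inject 50 mg/kg intraperitoneally. Oil releases it differently and would need its own timing check.
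4. Run histology on five groups: formalin at two and five hours, saline at two and five hours, and 4-OHT without a paw injection.
5. Count each side and subdivision at matching rostrocaudal levels. Confirm that primary visual cortex labeling is stable across treatments, then calculate amygdala density divided by cortical density for every mouse.
6. **Pick the delay that puts saline near the 4-OHT-only level and leaves formalin clearly above saline**, using mice as replicates. Accept a smaller yield to get that separation.
7. Estimate how many animals you need for sorting from the yield at that delay, allowing for isolation losses. Your current sections may overstate it.

Don't skip the histology, because the support for exactly five hours is thin. Late tagging may also lose cells active only during acute pain. That suits your interest in sensitization, but describe the resulting markers as belonging to the later population.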